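To find out whether stored algae still photosynthesise, people measure a fluorescence ratio after a few minutes of darkness. It tells them that some of the light-capturing machinery is poised to work. Sustained electron transport demands more, and can be undetectable while the ratio still looks healthy.

Fly geneticists feed hormone precursors to arrested larvae to locate a block in hormone synthesis. Cholesterol may buy one moult, probably through leftover enzyme activity, although development then stops. Score that as rescue and you wrongly blame cholesterol supply. Both methods set the finishing line too early, so too many cross it.

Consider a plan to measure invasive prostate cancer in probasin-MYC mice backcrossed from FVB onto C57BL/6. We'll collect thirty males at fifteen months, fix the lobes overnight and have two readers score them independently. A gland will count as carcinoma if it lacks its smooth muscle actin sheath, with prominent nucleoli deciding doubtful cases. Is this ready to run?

Ask where this plan puts the line. Losing the sheath, like managing one moult, can happen without the remaining steps. On FVB, pre-invasive cribriform lesions often have almost no muscle left but still possess basal cells. We should suspect the same on C57BL/6, and hence an exaggerated carcinoma count. The nucleoli are unlikely to save us, for a separate reason: on FVB, microinvasion emerges from cribriform lesions with less atypia than the earlier intraepithelial neoplasia. Our tie-breaker could discard real early invasion.

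Run a pilot first, scoring it with and without keratin 5 or p63 on adjacent sections. Check that benign glands stain. For unequivocal carcinoma, require infiltration and complete absence of basal cells, verified at a second level. The fraction of calls overturned estimates the overcall in this strain. Then fix the cohort's rules, recording small stromal buds separately, whatever the size of their nucleoli.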